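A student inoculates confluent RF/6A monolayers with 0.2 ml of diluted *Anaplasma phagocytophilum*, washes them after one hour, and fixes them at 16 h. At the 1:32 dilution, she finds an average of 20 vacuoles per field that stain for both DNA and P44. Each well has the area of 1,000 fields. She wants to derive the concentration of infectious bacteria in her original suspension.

A volume V of a suspension with titer T, diluted D-fold, delivers TV/D infectious units. Each founds one vacuole, and these do not fuse. Across F fields, the mean count is therefore m = TV/(DF).

This equality fails once vacuoles empty and seed neighboring cells, beginning around 18 h in RF/6A cultures. Later fixation therefore calls for blocking release with chloramphenicol. Her cells were fixed at 16 h, before that point, so ordinary scaling holds.

Rearranging gives T = mFD/V = 20 × 1,000 × 32 ÷ 0.2, or 3.2 million infectious units/ml.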